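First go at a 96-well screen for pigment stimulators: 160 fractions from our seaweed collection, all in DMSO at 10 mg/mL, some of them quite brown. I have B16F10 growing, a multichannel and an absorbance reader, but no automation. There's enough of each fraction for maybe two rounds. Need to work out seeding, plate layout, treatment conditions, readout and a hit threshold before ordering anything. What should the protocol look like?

I'd screen everything once at a single dose in duplicate, read melanin after 72 hours, and save the second round for dose responses. First run a control-only plate to settle the seeding density, aiming for a Z′ near 0.5 or better. Include αMSH at 0.02 to 20 nM and take the highest dose that leaves melanin at baseline (perhaps 0.2 nM) as a priming dose.

- Seed about 5,000 cells per well in 100 µL of phenol red-free DMEM with 10% FBS and leave overnight. DMEM's high tyrosine content helps pigmentation.
- Fill the outer wells with PBS. The inner 60 hold 40 fractions, eight priming-only wells, six vehicle wells and six positive controls (100 nM αMSH or 10 to 20 µM forskolin), with controls spread across the plate. That makes four plates per replicate, or eight in total.
- Prime all the fraction wells. Keratinocytes supply αMSH in skin, so fractions that only amplify it can look inactive on B16 alone. How common these are is unknown, but priming is cheap and direct stimulators should still show.
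- Dilute the fractions to 50 µg/mL in a deep-well plate, in medium with twice the priming dose, and add 100 µL per well, giving 25 µg/mL and 0.25% DMSO. Match the DMSO in the controls. Put the same dilutions into medium on cell-free plates and incubate them alongside, because phlorotannins can darken over time.
- Read at 405 nm just after dosing and at 72 hours, extending to 96 if the positive control is weak. B16 cells release much of their melanin, so whole-well readings work. Subtract the change in the matching cell-free well.
- Wash the cells and run resazurin for viability. Wash again, dissolve in 100 µL of 1 M NaOH with 10% DMSO, sealed, at 60 °C for an hour, and read cellular melanin at 405 nm.
- Call a hit when both replicates exceed the plate's priming-only median by three robust standard deviations and at least 30%, with viability above 80%.

In round two, test the best 10 to 20 at 3, 10, 30 and 50 µg/mL in 24-well plates, normalising to protein and matching DMSO. Run them with and without priming to separate potentiators from direct stimulators. Include toxic fractions at lower doses, since they can hide activity. Brown material can stick to cells, so add wells with 100 µM phenylthiourea. This tyrosinase inhibitor suppresses real melanin synthesis but leaves staining in place.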